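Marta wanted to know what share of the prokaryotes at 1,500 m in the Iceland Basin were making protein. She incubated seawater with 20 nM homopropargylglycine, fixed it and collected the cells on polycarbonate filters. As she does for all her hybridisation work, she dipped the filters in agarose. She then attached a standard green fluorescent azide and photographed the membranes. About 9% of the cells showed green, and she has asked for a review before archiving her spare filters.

Repeat the click reaction on unembedded spares with 5–10 µM Alexa Fluor 488 picolyl azide. Deep cells label faintly, so standard azide can miss about half the active ones, and agarose applied beforehand roughly doubles the background. Embed only afterwards, if hybridisation follows. Then dry each filter face down on a slide coated with 3% gelatine and peel it away, which cuts background about threefold. These gains rest on limited replication, so Marta should compare both procedures on one filter, with killed controls and a check of cell recovery, before reporting 9%.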